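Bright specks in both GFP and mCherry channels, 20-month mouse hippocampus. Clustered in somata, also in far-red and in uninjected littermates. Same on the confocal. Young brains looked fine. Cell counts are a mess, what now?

That's almost certainly lipofuscin, which accumulates in aging cells and fluoresces across channels.

1. Quench with TrueBlack after immunostaining, using 1X in 70% ethanol for about 30 seconds. Rinse in PBS, avoid detergent afterwards, and use aqueous mountant. Alternatively, try 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, though it adds red and far-red background.
2. Test spare injected and uninjected sections first, since quenching can dim your reporters. If it does, boost them with anti-GFP and anti-RFP antibodies.
3. For existing images, mask the specks using far-red, provided that channel is unlabeled. Count only cells with reporter signal outside the mask, setting thresholds on uninjected littermates.

If specks still interfere, use spectral unmixing on the confocal, with an uninjected aged section as the lipofuscin reference.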